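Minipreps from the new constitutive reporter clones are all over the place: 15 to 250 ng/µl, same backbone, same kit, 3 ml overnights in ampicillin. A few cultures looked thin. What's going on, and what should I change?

My best bet is that reporter expression is burdening the cells and ampicillin is failing to maintain selection. Beta-lactamase clears the drug within hours, letting plasmid-free cells take over. Strong expressers grow thinly, while dense cultures can contain little plasmid.

Restreak, pick fresh fluorescent colonies, including small ones, and grow in 100 µg/ml carbenicillin at 30°C with good aeration. Harvest around early stationary phase and prep equal cell masses, with empty backbone alongside.

Record OD and look at the pellets under suitable light. Thin but bright cultures suggest burden, so pellet more cells. Dense, dim cultures with low yields suggest plasmid loss, which you can confirm by plating dilutions with and without antibiotic. If the backbone control also varies, check for incomplete resuspension, precipitated lysis buffer or missing ethanol in the wash. Cultures that barely grow may have come from satellite colonies, which restreaking eliminates.

Sequence the promoter and reporter even in your best preps, since the healthiest clones may have mutated the insert. If the trouble persists, move to a lower-copy kanamycin backbone or a weaker promoter.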